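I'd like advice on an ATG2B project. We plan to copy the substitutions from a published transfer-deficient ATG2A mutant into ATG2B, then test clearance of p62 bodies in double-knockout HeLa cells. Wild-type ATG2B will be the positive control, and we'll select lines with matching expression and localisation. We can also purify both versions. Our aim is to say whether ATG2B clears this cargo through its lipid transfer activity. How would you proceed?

Characterise the purified mutant before interpreting the cells. With ATG2A, lab experience leads us to expect such substitutions to weaken membrane tethering in vitro too. It isn't established whether that carries over to ATG2B, so test it. If yours loses both activities, persistent p62 bodies could reflect either loss, however well your lines match.

Set up donor and acceptor liposomes with wild type, mutant or no protein, trying several concentrations close to 250 nM. Include each protein by itself as an aggregation control. Track tethering by absorbance at 405 nm, and NBD fluorescence at 485/535 nm, in the same wells for 90 minutes. Add 0.5% DDM and read the maximum 50 minutes later. Calculate transfer as (F − initial F) / maximum F.

Should transfer survive, don't describe the mutant as transfer-deficient in this assay. Should transfer vanish while tethering matches wild type, take failed clearance as support for your mechanism. Should tethering remain reduced with good-quality protein, present lost transfer as one explanation and state that you cannot exclude a tethering defect.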